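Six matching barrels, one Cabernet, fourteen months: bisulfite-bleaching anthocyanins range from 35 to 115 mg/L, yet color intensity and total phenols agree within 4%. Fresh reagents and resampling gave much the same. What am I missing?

Most likely the barrels really do differ, and the assay magnifies it. Once about half the pigment is polymerized, subtracting bisulfite-resistant color leaves a small remainder that swings with modest changes in either reading. Resistant pigments are still colored and still phenolic, so intensity and total phenols can hold steady while the result varies threefold, even in sound barrels from one cooperage. Uneven oxygen entry may contribute, but its role is uncertain.

Look first at your raw bleached readings at 520 nm. If the low barrels retain more color after bisulfite, that supports conversion to resistant pigments. Compare free and total SO2, acetaldehyde and topping records too, and replace any poorly sealing bungs.

Brettanomyces or surface growth can also hasten anthocyanin loss. Check the lowest two for film, volatile acidity and 4-ethylphenol. Top affected barrels, restore their SO2 and keep them out of the blend until assessed.

Incomplete bleaching or haze is less likely. Centrifuge samples from the highest and lowest barrels, then run them alongside a 50:50 blend, with normal and doubled bisulfite at equal final volume. The blend should fall midway, and extra bisulfite should change little.

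If the wines taste sound, nothing needs correcting. Use an equal-volume composite of all six for the lot value, and report bisulfite-resistant color beside it. As trial replicates, though, six give a mean good to only about ±40%. Before adding barrels, run the same samples by pH-differential assay or HPLC to see whether they scatter less. Expect lower absolute values by HPLC because bleaching also counts some polymeric pigment.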